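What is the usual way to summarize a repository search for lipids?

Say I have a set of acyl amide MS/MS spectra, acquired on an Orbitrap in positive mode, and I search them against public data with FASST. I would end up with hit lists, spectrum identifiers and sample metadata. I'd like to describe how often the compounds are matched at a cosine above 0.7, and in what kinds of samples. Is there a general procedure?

Yes, and its most important step is to score the hits against the raw spectra before counting. For the search you describe, most hits fail 0.7 at that stage, so summarizing the output directly gives a far bigger total than the raw spectra support. Why this happens is unknown.

Begin by searching with a tolerance of 0.02 Da for both precursors and fragments. Keep the universal spectrum identifiers, which let the GNPS spectrum resolver calculate a raw cosine for each query and hit. Give the resolver the same settings you searched with.

If you want a quick look at how your search behaves, try a random subset. Should nearly all of it pass, your overall total holds, though you learn little about compounds or sample types it hardly covers. With acyl amides, expect to need the full list.

For the full list, sort the pairs into those that pass, those that fail and those that couldn't be retrieved. Passing means a raw cosine above 0.7 and at least three matched ions. Some spectra, including certain sodium adducts, have too few fragments for that minimum. Within individual data sets, two ions plus manual inspection is workable for them.

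Now join the metadata to the passing hits and count. Publish the totals from before and after rescoring, and say whether your conclusions differ. Examine survival by query and sample type, since one correction factor may not suit them all.

Passing doesn't settle identity, because isomers and other structures can look alike, and rescoring hasn't been shown to improve identification accuracy. Check key matches against standards under identical conditions, with retention time within 0.1 minutes and collision cross section within 2%. Likewise, a missing match doesn't establish absence.

Unless you have verified that the hits behind a count hold on raw spectra, rescore them all before reporting it.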